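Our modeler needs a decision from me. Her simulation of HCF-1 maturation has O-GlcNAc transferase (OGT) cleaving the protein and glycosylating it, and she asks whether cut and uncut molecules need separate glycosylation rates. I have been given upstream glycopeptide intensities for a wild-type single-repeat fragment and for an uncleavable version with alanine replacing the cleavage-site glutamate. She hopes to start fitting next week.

These two samples cannot settle her model. Losing that glutamate strengthens OGT binding and can depress nearby glycosylation, probably through sequestration, so she could fit a coupling that my mutation created. I need a docking mutant, with repeat threonines 17, 19, 21 and 22 changed to alanine and the glutamate retained, plus a repeat deletion. If neither is cleaved and both resemble wild-type precursor and product in glycoform proportions, one rate is a reasonable start. The artifact's size is poorly known, so I must measure these constructs in replicate instead of applying a correction.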